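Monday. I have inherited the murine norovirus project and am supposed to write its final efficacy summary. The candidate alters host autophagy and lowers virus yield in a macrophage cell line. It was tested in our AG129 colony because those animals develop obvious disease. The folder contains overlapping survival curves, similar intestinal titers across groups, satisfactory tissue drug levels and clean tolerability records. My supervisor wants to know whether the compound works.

Why do these mice get so sick? They are missing type I and II interferon receptors. That could also disable a drug that works through the host. Knowing that it alters autophagy tells me nothing certain about what else it requires, so I cannot write "ineffective" yet.

What I need most is marrow from our colony and from wild-type mice. I will derive macrophages together, infect them identically, and give vehicle or drug at concentrations that spare viability. I will collect RNA and titers, making sure wild-type replication leaves room to detect inhibition. Since the mutant cells may make more virus anyway, each strain gets its own log10(vehicle titer / treated titer). An interaction test will tell me whether those reductions differ.

Should both strains respond, I can trust the negative result more. Should neither, I will suspect something peculiar to the cell line. A response restricted to wild-type cells means my summary says "inconclusive." Even then, background genes could explain the gap, so I would want receptor blockade or matched knockouts before blaming interferon.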